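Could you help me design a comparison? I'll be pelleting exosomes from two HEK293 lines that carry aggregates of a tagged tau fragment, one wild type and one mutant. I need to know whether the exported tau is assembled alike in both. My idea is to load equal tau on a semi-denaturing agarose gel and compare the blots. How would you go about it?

Add a cross-linked comparison. With Sup35 NM in N2a exosomes, matching agarose patterns can hide marked oligomer differences; for tau, check both that risk and the dose.

Before adding detergent, treat tau-matched exosomes with 0.005% glutaraldehyde for 15 minutes at 37°C. Quench with Tris, run SDS-PAGE and blot. Include soluble-only tau exosomes, which may smear even when their lysate doesn't.

Uneven cross-linking or packing could contribute, so accept a difference only if it holds with total protein equalized using tau-free vesicles, at lower and higher doses, and in aliquots sonicated beforehand.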